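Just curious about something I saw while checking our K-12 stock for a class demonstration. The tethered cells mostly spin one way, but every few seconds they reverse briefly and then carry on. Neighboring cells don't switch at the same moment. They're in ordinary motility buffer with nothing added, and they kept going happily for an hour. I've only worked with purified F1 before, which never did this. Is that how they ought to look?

Yes, that is just how healthy tethered E. coli should look. Unlike F1, the flagellar motor has a switch. It normally turns counterclockwise, which drives smooth swimming, and binding of phosphorylated CheY promotes the brief clockwise spells that cause tumbles. This happens without any stimulus, and each cell has its own signaling system, so neighbors switch independently. An hour in plain buffer is normal too, because their internal reserves sustain the proton motive force.

Your stock is ready to use, and the switching makes a good demonstration:

1. Pick a cell that turns freely about one end, and have students count reversals for a minute.
2. Gently flow in 10 to 100 µM L-aspartate in motility buffer. Reversals should stop almost immediately.
3. Keep watching for several minutes. They return as the cell adapts, even though the attractant is still there.
4. Wash with plain buffer, and look for a brief increase in clockwise rotation.

The apparent direction depends on your optics and which surface holds the cell, so don't worry if the usual direction looks clockwise on screen.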